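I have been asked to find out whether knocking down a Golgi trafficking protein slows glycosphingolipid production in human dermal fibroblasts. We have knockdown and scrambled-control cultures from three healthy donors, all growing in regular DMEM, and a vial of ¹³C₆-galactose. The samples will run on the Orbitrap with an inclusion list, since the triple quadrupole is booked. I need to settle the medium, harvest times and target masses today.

Most people would first reach for glucose-free DMEM, so that unlabeled sugar cannot dilute the tracer. But fibroblasts reportedly label much more weakly in both glucose-free and low-glucose medium than at 25 mM, so even going halfway is unsafe. Better mass resolution won't recover lipid that the cells never made.

Labeled product depends on synthesis rate as well as precursor enrichment. Galactose has its own route to UDP-galactose but is a poor fuel, and these cells draw on glucose for energy, ceramide and sialic acid. That is the likely explanation, although it is untested. My plan is as follows.

1. I'll seed about 100,000 cells per well in 12-well plates.
2. The next day, without starving them, I'll add fresh growth medium with 25 mM glucose and 2.5 mM tracer.
3. I'll harvest at 8, 22 and 36 hours and extract 30–50 µg of protein per sample with internal standards.
4. I'll list singly charged targets at unlabeled m/z + 6.02 × n, for n labeled hexoses. Hexosylceramide needs M+6, lactosylceramide (LacCer) and GM3 need M+6 and M+12, and Gb3 needs those two plus M+18. Amino sugars take up little label and can wait.
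5. I'll sum labeled LacCer, GM3 and Gb3, since the first feeds the other two, and compare knockdown with control at matched times within each donor, since healthy lines differ.

I mustn't leave out M+12. Epimerization labels UDP-glucose too, so even in high glucose, M+6 alone would miss over two thirds of labeled LacCer and GM3. I'll check that M+12 dominates and that labeling rises with time.

The evidence on media is thin and qualitative. Before any glucose reduction, I would compare 0, 5 and 25 mM for 24 hours at constant tracer, leaving the restricted samples undiluted and reading both labeled fraction and labeled amount per milligram of protein. Without precursor enrichment, I can report only relative incorporation.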